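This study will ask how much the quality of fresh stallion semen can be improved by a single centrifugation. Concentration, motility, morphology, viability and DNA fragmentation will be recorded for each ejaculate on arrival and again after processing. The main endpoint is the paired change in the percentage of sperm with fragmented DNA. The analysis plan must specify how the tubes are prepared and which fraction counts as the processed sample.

The processed sample is defined as the 20%/30% iodixanol interface. Extended semen, adjusted to 30%, will sit above 40% and beneath 20% for a 20-minute spin at 1,000 × g. A plain 20%/40% boundary is unsuitable because nearly all sperm, including dead and fragmented ones, are too light to enter 40%. The useful division lies near 30% (1.163 g/ml), with intact cells above and damaged cells below. As this boundary is not widely validated, we will assay every band to confirm that damage collects on the cushion.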